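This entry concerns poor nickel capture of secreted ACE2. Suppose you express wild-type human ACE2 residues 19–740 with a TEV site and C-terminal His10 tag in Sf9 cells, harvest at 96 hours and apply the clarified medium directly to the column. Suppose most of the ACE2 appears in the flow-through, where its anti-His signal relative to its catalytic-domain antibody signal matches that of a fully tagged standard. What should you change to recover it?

Work on the binding conditions. This ectodomain is known to trim off its own C-terminal His tag in insect-cell culture, and that is the problem to suspect when the flow-through contains plenty of ACE2 with little anti-His signal. Here the unbound protein carries as much tag as the standard. A missing tag therefore cannot explain its failure to bind, and protecting the tag would not improve capture.

Follow the usual sequence.

1. Save the flow-through and keep it cold. It contains your product, which you should reload promptly.

2. Test the resin with a known His-tagged protein in clean binding buffer. If that protein also passes through, recharge or replace the resin.

3. Measure the pH of the load. Insect media are acidic, and protonated histidines bind nickel poorly. Bring a small sample to about pH 7.5–8 and clear any precipitate before loading it.

4. Remove interfering medium components. Some compete with the tag or strip nickel from the column. Dialyse or diafilter into binding buffer, or switch to a resin designed to tolerate culture medium.

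5. Check the imidazole concentration. Lower it or omit it during loading, and increase it for washing only after the protein has bound.

6. Allow enough resin and contact time. Slow the flow or bind in batch with gentle mixing.

7. Run the load, flow-through, wash and eluate side by side. Choose the condition that moves ACE2 from the flow-through into the eluate.

There is no reason to reclone with T371W or to add EDTA to the next culture for this symptom. Recloning would cost time, and EDTA would hold the yield to 1 mg/L or less, while neither would repair the binding step. Keep the construct and reload the saved material under the corrected conditions.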